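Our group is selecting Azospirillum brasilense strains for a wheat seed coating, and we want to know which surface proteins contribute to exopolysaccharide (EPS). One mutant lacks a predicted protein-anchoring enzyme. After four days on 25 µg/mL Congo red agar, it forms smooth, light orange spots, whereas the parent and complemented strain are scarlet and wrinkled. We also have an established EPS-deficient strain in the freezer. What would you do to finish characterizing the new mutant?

The priority is to find out whether the mutant tolerates your plates. Routine amounts of Congo red can inhibit cells with an altered envelope, and less growth means less material to take up color. Complementation cannot settle this, since it would bring back dye resistance as well as any lost EPS. The evidence for this effect is narrow and comes from Myxococcus, so test it directly in your species.

1. Spot all four strains on matched plates with and without Congo red, using your usual medium and temperature. Record growth and color separately. Growth that thins only on dye points to toxicity.

2. Count survivors even if the spots look healthy, because crowding can conceal losses. Plate three replicate tenfold dilution series on 1.5% agar with and without dye, and determine colony-forming units (CFU) per mL. Calculate plating efficiency as CFU/mL with dye divided by CFU/mL without. Fold sensitivity is the parent's efficiency divided by the mutant's.

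3. Examine EPS independently on 0.5% agar, with 50 µg/mL calcofluor white in one set of plates and 20 µg/mL trypan blue in another. Treat these as starting conditions. Confirm that growth is comparable and that your EPS-deficient strain stains poorly, and reduce any dye that inhibits growth.

4. If the mutant proves sensitive, probe its outer membrane. Compare it with the parent on bulky or hydrophobic antibiotics, such as vancomycin and rifampin, and on small ones, such as ampicillin. Increased susceptibility confined to the first group supports a leaky barrier. Use several compounds, since a barrier defect need not affect them all.

Base your conclusion mainly on steps 2 and 3. If survival drops but both alternative stains are normal, report Congo red sensitivity without a detectable EPS defect, noting that these qualitative stains can miss small differences. If both are weaker at comparable growth, report reduced EPS. The mutant may also have both defects.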